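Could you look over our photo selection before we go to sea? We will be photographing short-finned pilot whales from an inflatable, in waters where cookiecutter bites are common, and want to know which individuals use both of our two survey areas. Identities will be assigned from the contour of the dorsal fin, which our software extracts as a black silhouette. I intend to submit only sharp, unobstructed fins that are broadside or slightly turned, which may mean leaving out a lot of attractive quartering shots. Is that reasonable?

Yes, use the selection you describe. An angle cutoff becomes a problem when body scars carry the identification. In Rice's whales, for example, the hollows of healed cookiecutter bites can be conspicuous in oblique photographs, so rejecting those frames can lose useful evidence.

Your identities come from silhouettes. Whatever scars the animals carry, nothing on the surface of the body enters that comparison. What does enter it is the shape of the fin and its notches, and a quartering view foreshortens that shape. Submitting those shots would give the software distorted outlines with no scar information to compensate.

For each animal in each encounter, find the frames in which the entire fin is clear of water, spray, and neighboring whales. Among those, choose the ones closest to perpendicular, with good focus and enough contrast to define the edge. Extract the contours, run the comparison between your two areas, and review the proposed matches as you normally would. Leave the quartering shots out of the submission.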